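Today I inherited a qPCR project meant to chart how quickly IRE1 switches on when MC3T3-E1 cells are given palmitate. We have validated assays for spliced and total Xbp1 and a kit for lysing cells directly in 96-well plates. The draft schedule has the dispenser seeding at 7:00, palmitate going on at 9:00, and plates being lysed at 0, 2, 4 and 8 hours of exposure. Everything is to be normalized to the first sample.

I need to count those times from seeding, which makes them 2, 4, 6 and 10 hours. Over that stretch, newly plated MC3T3-E1 cells raise their Xbp1 splicing unprompted, reaching a maximum near hour 6 before regaining baseline by hour 24. I could get a convincing rise and fall with no palmitate effect at all. Using qPCR changes nothing, since the spliced RNA really is there. Enzyme-free detachment would not remove it, because it accompanies spreading.

The dispenser should therefore run the day before, with at least 24 hours between seeding and the first addition. I will use a single plate type and keep the wells below confluence. I will also stagger the additions so that all wells are lysed at the same age, with a BSA carrier control for each exposure and a DTT positive control.

I will report spliced relative to total Xbp1 for the carriers as well as the treated wells. If carriers read above subconfluent cells left in place for about 48 hours, I will push the additions later before trusting any kinetics.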